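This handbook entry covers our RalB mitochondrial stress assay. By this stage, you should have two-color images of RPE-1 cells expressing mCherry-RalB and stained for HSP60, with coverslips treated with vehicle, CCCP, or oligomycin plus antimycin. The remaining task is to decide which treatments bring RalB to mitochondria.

Ral travels on membranes and, after CCCP, often collects next to mitochondria.

1. Draw line profiles for every treatment, because geometry varies. Trust overlap only where peaks coincide.
2. Avoid background rings, because neighboring puncta inflate them and can make recruitment resemble depletion.
3. If peaks are offset, measure each punctum's distance to the nearest mitochondrion in all conditions, because overlap misses neighbors.
4. Compare with puncta scattered randomly within the same region, because crowding also shortens distances. Greater closeness beyond chance than in vehicle indicates nearby accumulation, though it does not prove contact.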